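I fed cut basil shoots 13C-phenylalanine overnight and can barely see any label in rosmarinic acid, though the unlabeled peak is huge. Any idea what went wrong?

Most likely the label was swamped by the rosmarinic acid already there. Basil stores so much that one night's synthesis adds very little, especially in darkness.

Measure free phenylalanine enrichment in the same extracts to separate the possibilities:

1. If phenylalanine is well labeled, dilution or slow synthesis is the problem. Feed for 24 to 48 hours with lights on, and harvest the youngest expanding leaves separately.
2. If it is barely labeled, suspect poor uptake. Recut stems under water, provide gentle airflow, and weigh the vials to confirm drinking. If they drink well, the lignifying stem base may be consuming the label before it reaches the leaves. Compare enrichment in the two, and use shorter stems if the base is much higher.
3. In either case, check that you are monitoring the right masses. Both halves of rosmarinic acid are aromatic, but phenylalanine mainly supplies the caffeoyl half, while tyrosine supplies the other. Expect M+6 from ring-labeled or M+9 from uniformly labeled precursor, at m/z 365 or 368 in negative mode. Caffeoyl fragments shift too. A single 13C is hard to see against the natural M+1 peak of about 20%.

For the repeat, I'd use about 1 mM ring-13C6 phenylalanine, sample at 8, 24 and 48 hours, and include unfed shoots. Compare labeled peak areas with those controls, since even tiny enrichment can be convincing at M+6. If incorporation stays poor, float young leaf discs on the feed, adding about 100 µM methyl jasmonate if induced synthesis suits your question.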